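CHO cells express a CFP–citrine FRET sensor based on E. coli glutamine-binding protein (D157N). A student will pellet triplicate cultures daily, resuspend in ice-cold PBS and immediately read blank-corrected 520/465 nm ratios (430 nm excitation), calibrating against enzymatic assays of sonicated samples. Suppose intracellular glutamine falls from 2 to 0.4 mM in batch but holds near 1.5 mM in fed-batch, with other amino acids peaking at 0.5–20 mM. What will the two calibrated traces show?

The first thing to check is saturation. Wild-type glutamine-binding protein binds at submicromolar concentrations and would be full throughout, but D157N alters a ligand contact and greatly weakens binding, which is what suits it to cellular levels. Taking a rough, assumed Kd of 1 to 5 mM, your fall from 2 to 0.4 mM changes occupancy by about 20 to 40 percentage points. Flattening the response would take a Kd below roughly 0.1 mM, which the enzymatic calibration would expose.

Other amino acids could outnumber glutamine fiftyfold at worst. However, this protein is highly selective, and a competitor at 20 mM would need a Kd of tens of millimolar or tighter to matter much. I think that unlikely, and both cultures falling on one calibration curve would confirm it.

Handling is the tighter margin. A cell holds roughly 1 to 3 fmol of glutamine and can consume around 0.5 fmol per minute when warm, so the pool turns over in minutes. Ice-cold PBS slows metabolism and transport roughly tenfold or more, so an immediate reading should lose little. Keep the spin short and cold, and take the enzymatic sample from the same suspension.

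I expect the calibrated traces to follow glutamine: batch should decline from about 2 to 0.4 mM, while fed-batch stays near 1.5 mM, ending nearly fourfold higher. The raw ratio changes will be modest, and the conversion may be curved, so fit the calibration across the whole range at the same reading temperature.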